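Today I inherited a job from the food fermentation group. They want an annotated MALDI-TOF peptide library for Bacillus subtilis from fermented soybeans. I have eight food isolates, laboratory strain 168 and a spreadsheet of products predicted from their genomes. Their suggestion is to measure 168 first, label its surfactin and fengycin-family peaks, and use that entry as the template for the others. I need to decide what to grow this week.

The template is what I must change. Strain 168 carries the lipopeptide clusters, but its activating enzyme, Sfp, is defective. If I followed the spreadsheet, I could waste days fixing a sound extraction or force names onto unrelated peaks. Substituting a type strain would guarantee nothing, since some of those also lack products they have genes for. Each entry must rest on that strain's own chemistry.

First, I will obtain a confirmed producer of surfactin and fengycin and process it with every batch. All eight isolates get measured, and the spreadsheet becomes a list of candidates.

Next, I will grow everything on LB, tryptic soy and glucose–glutamate production medium, sampling at about 8, 24, 48 and 72 hours. One harvest could miss a product.

I will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and keep the supernatants separate. Both get spotted with cyano-hydroxycinnamic acid and measured in positive reflector mode across m/z 800–3500.

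Then I must look in the right place. I will check both fractions for surfactin. Fengycins, around 1450–1550, are often stronger in supernatants. Should an isolate prove to be B. pumilus, any pumilacidins would be mainly on its cells. Supernatant peaks at 883.4, 905.4 and 921.4 suggest bacillibactin, which is too widespread to mark a species.

Before naming a peak, I will check the medium blank, look for adducts 22 and 38 Da above the protonated ion, and fragment it. Whatever does not match stays unassigned.

Finally, wherever a product is missing, I will check the producer control and verify the strain by protein fingerprinting. If both pass and every medium, time and fraction is negative, I will write "not detected under these conditions." That leaves trace production open. Too few strains have been characterized for me to predict how many negatives to expect, so I will find out by measuring ours.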